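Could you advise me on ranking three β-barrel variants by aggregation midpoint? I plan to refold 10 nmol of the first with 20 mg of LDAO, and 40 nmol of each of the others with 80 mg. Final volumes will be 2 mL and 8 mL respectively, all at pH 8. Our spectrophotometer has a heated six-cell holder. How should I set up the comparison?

You are scaling protein and detergent up together, which can matter. Equal ratios can conceal unequal concentrations, and for a barrel in LDAO, raising both can raise the midpoint, apparently because the added detergent protects more than the added protein harms.

That requires a difference in concentration, however, and your volumes grow in step with your amounts. Every batch comes to 5 µM protein in 1% LDAO, so the larger ones are simply more of the same mixture.

Scan them as they come. Heat equal volumes at 1°C/min, follow absorbance at 340 nm against a 1% LDAO blank, fit a sigmoid to each curve, and rank the apparent midpoints.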